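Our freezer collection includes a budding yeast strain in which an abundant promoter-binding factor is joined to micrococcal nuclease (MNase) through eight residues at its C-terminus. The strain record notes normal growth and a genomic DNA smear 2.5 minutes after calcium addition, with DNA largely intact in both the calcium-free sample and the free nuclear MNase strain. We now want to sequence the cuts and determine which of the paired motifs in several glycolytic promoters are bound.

A hasty map would count every peak as a bound motif, although some peaks reflect accessible DNA and several can come from one protein. The steps below deal with both errors, and the strain can be used as it is.

1. Proceed with the existing fusion. A short linker is a concern when the tagged terminus is held away from DNA, where MNase may be unable to reach even though the cells grow well. That is why new constructs normally get about 33 residues. This strain already shows calcium-dependent cutting well above free MNase, so its nuclease reaches DNA and rebuilding is unnecessary.
2. Grow the fusion and free MNase strains under the same conditions and permeabilise them together. The control records where the enzyme cuts without being directed by the factor.
3. Add calcium and stop aliquots at intervals from 10 to 60 seconds. The 2.5-minute digest is useful for a gel, but digestion for minutes increases background and adds poorly matched motifs to a map.
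4. Sequence the samples and choose the time at which known sites rise furthest above background. For an abundant factor, expect this to be around 30–40 seconds.
5. Count fragment ends at every base and multiply by (genome size / mapped fragments), so that libraries of different depths are comparable. Treat the control identically and subtract it.
6. Select strong motifs with no close neighbours, turn them to face the same way, and average their corrected signal. This defines a single site's pattern, which can include cuts on one side, on both sides, or also between the halves of a bipartite motif. Take the cut distances from this average, since they cannot be inferred from linker length.
7. Match each promoter against the pattern expected from one or both motifs. Then mutate the motifs one at a time in this strain and repeat the mapping, because loss of the predicted cuts ties them to a particular site.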